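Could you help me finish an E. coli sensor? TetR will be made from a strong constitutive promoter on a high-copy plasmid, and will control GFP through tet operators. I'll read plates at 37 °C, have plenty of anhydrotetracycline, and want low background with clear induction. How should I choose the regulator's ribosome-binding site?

Your regulator will be abundant, and abundance can switch on a supposedly silent control. In organoids, prolonged production of the messenger cAMP alters cell fate even from the "wrong" compartment, possibly by overwhelming their separation.

To cause leak that way, the surplus protein must be able to turn transcription on. LuxR-type activators such as BjaR can, so with your vector, cutting their translation a hundredfold can lower leak and raise output, at some cost in sensitivity.

TetR, however, is a repressor. Ligand-free copies hold the promoter shut, and scarcity usually increases leak. Use an ordinary medium or strong ribosome-binding site, keep GFP translation strong, and pick your inducer dose from a routine response curve.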